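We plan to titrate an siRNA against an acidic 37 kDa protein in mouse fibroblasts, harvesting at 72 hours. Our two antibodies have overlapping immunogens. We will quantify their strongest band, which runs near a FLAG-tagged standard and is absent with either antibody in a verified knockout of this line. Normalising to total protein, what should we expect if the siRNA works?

Your antibodies could share a weakness, which would make their agreement poor evidence. Two stains can likewise both miss yeast in a blood culture, possibly because each relies on a tiny sampled drop.

On blots, the danger is a common off-target that happens to match a standard slowed by its tag, while the true protein runs lower and fainter. But that error requires the band's identity to rest on agreement and position alone. Yours disappears in a verified knockout, with the same antibodies and cells, which an independent off-target would not do.

Expect this band to weaken as the protein is depleted, and to level off at higher effective doses. Run the titration with your usual non-targeting control, keep exposures within the linear range, and quantify the strong band as planned.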